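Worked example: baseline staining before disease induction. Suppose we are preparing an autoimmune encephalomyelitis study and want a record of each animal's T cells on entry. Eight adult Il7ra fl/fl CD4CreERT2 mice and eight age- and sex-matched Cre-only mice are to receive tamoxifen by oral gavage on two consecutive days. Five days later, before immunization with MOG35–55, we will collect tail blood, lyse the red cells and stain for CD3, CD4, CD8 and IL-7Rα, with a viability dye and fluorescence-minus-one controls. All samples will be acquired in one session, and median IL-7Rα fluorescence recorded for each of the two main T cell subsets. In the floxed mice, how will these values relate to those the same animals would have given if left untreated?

The expected result is that IL-7Rα falls on CD4+ T cells and stays about the same on CD8+ T cells. Tamoxifen activates CreERT2 in cells expressing the Cd4-driven construct, the floxed gene is disrupted, and existing receptor is lost through turnover. Five days is enough for that loss to show at the surface.

One might wonder whether CD8+ cells will lose the receptor too, since conventional CD4-Cre deletes in both lineages. It does so because both pass through the CD4+CD8+ stage in the thymus, when a constitutive Cre leaves a permanent deletion. The inducible enzyme, however, acts essentially only while tamoxifen is present. The mature CD8+ cells in these adults have already silenced Cd4, so they have no appreciable CreERT2 to activate.

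Double-positive thymocytes can recombine during dosing, and some will later emerge as CD8+ cells. To shift the blood median, they would have to replace a substantial share of the circulating pool by the time of the bleed. Selection, maturation and export take roughly a week or more, and adult thymic output replaces only around one percent of peripheral T cells per day. Very few such cells will have arrived, and a small negative tail would barely move a median.

The straightforward expectation therefore holds. In the floxed mice, median IL-7Rα on CD4+ T cells will be clearly below the untreated value, approaching the fluorescence-minus-one background if recombination is efficient, with any cells that escaped deletion remaining as a positive population. Median IL-7Rα on CD8+ T cells will be essentially what it would have been without treatment, and similar to that in the Cre-only mice. The animals enter the study with receptor loss selective for the CD4+ subset.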